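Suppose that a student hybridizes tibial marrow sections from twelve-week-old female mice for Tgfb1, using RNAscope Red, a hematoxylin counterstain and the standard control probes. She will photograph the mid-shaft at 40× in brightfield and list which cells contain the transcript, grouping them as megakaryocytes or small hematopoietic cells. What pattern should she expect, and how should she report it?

Model answer: Her two groups present the label against very different backgrounds, one open and pale, the other cramped and dark. Whenever a structural stain competes with a reporter for visibility, abundant label in clear areas survives and sparse label elsewhere is overlooked. The distribution then appears narrower than it really is.

She should thus expect obvious red megakaryocytes, which express Tgfb1 strongly, surrounded by small cells that mostly seem empty because their packed nuclei obscure the dots. A list made from those photographs would probably omit many true positives.

Before reporting any cell as negative, she should image the same fields through a TRITC/Cy3 filter, where the red precipitate fluoresces. For this transcript in mouse marrow, she can expect signal in most cells, although the exact proportion must come from her own slides. She should count fluorescent dots against a threshold from the identically imaged negative probe, having confirmed RNA quality with the positive one. Her report should show paired brightfield and fluorescence panels with controls, and give each group's percent positive in fluorescence separately from its signal strength.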